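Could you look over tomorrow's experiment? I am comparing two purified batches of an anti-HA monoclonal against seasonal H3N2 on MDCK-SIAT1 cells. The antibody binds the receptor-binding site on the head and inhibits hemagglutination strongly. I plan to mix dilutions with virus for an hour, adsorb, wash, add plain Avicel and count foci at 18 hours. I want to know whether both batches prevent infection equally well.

Your plan suits the question. Plain overlay can understate the potency of stalk antibodies, whose effect on multicellular foci may come mainly from restricting spread after entry. Yours binds the receptor-binding site and blocks attachment, so preincubation puts it where it needs to be to prevent infection.

Keep that hour and run both batches together in triplicate, with virus-only controls. Calculate 100 × (1 − treated foci / control foci), fit against log concentration, and compare the EC50s. A ratio near one, with tight replicates, supports similar activity.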